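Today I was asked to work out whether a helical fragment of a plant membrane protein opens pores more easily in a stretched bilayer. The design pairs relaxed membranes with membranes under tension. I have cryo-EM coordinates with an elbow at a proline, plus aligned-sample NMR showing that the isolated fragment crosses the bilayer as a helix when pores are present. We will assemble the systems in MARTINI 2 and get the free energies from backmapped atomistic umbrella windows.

My first instinct is to let the cryo-EM coordinates set the secondary structure. But that assignment stays fixed throughout a MARTINI 2 run, so it needs to describe the fragment inside a pore. The NMR is my best guide to that state.

Marking even one elbow residue as a turn could let both ends stay at the same leaflet while the middle dips into the pore. Such U shapes support the pore less well and can last microseconds. My atomistic windows last only tens of nanoseconds, so I could get beautifully steady curves that are tens of kJ/mol too high. I have no reason to expect that error to cancel between tensions.

I will make the whole fragment helical in both arms, then leave it unrestrained after backmapping so the proline can bend.

This default has thin support, and other labs have not consistently seen the same behavior. To find out whether it holds here, I'll count spanning and U-shaped copies before and after conversion and watch their tilts settle. If time permits, I'll report a hinged build alongside.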